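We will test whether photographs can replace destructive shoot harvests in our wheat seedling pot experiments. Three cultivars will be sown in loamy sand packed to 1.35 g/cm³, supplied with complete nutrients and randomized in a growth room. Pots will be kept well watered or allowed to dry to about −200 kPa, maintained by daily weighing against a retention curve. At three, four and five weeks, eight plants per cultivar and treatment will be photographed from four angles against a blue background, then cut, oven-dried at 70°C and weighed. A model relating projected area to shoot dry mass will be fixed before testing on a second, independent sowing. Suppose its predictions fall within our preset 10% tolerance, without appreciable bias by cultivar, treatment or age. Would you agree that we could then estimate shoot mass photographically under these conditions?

Projected area stops tracking mass when new leaves hide behind old ones, so I first consider how crowded these shoots become. At three to five weeks, wheat might have a few tillers and weigh roughly 0.1 to 2 grams dry. Overlap will be increasing, but the leaves are narrow and four views recover much of what one misses. Serious saturation would appear as underprediction in the oldest, well-watered plants, and the supposed absence of age or treatment bias argues against it.

Drought raises a question of timing, because leaves can roll within an hour while dry mass changes over days. Loamy sand holds little available water near −200 kPa, so a day's transpiration could move the potential considerably between weighings. That makes the stated potential approximate, but it does not invalidate the calibration. The test plants undergo the same watering cycle, and any important effect of rolling or denser tissue should show up in their prediction errors. Differences in cultivar architecture face the same direct check.

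Could the agreement simply reflect the wide range of plant sizes? A severalfold increase in mass can produce an impressive correlation from a poor model, but your criterion is prediction error. The model is also fixed before the second sowing, which provides 144 plants if the design is repeated, so overfitting is an unlikely explanation. The reference weights should be adequate too, since a milligram of weighing error on a shoot of roughly 100 mg is only a tenth of your tolerance. Very small treatment effects could remain hard to resolve, but that follows from the tolerance you chose.

I would agree, and would go ahead as planned. Given the result you describe, I am confident that the risk of materially misleading estimates is low for these three cultivars, at three to five weeks, under the same watering regimes, growth conditions and imaging arrangement. Those are the conditions you would have tested, and your conclusion claims no more than that.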